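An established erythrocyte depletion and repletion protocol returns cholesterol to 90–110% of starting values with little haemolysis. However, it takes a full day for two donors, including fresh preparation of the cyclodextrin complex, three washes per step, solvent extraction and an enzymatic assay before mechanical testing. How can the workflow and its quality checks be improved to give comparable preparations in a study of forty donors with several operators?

The biggest gain is to take the cholesterol assay off the testing day. Your protocol already restores content, so run mechanics straight after treatment and freeze counted aliquots of sham, depleted and repleted cells at −80 °C for batched extraction. Keep each donor on one plate, with a pooled red cell control extracted in every batch. You will discover failures later, so assay weekly and define exclusion and repeat rules beforehand.

Next, prepare one lot of complex and freeze single-use aliquots, or buy a single commercial lot. Confirm that stored material stays clear and loads as well as fresh. Fix the haematocrit, temperature, mixing, incubation times and interval from blood collection, then process four donors in staggered pairs if mechanical testing can keep up.

Try two washes between depletion and repletion, but keep three after loading, where carryover inflates the cholesterol result. Retain quick checks on the day for haemolysis, cell count, MCV and morphology, with written limits such as haemolysis below 2%.

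Before starting, compare the old and new workflows on split samples from four to six donors, judging both cholesterol recovery and mechanics. If they disagree, restore one step at a time. Have every operator process the same blood from one checklist, and repeat this midway. Balance study groups across operators and days, blind the mechanical testing, and compare each donor with their own sham.

Add live confocal imaging with the cholesterol probe mCherry-D4 to the initial and midway comparisons, because content can recover while cholesterol-rich rim domains stay missing and deformability stays poor. This may depend on the regimen, so count rim and central domains against tolerances set from sham replicates before calling repletion complete.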